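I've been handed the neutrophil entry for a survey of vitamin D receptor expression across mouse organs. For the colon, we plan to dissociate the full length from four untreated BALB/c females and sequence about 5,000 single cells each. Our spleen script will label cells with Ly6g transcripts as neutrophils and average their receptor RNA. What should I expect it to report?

The script carries a one-gene definition from one organ into another. Genes are reused across lineages, and a definition that works in spleen has never been challenged by cell types that spleen lacks. Any that pass will lend their expression to the average. Something similar happens when fluorescent cells are sorted from whole zebrafish larvae: pancreatic cells can come along, possibly through their own glow, and their transcripts look like markers of the target.

Here I expect a surprisingly large set of "neutrophils" made up mostly of colonocytes. Real neutrophils are scarce in healthy colon and poorly recovered by dissociation. Since colonic epithelium is rich in vitamin D receptor, I'd probably report that gut neutrophils are too.

Ly6g doesn't identify neutrophils in this organ. Distal absorptive cells express it strongly at baseline, as both RNA and protein, while proximal epithelium largely doesn't. I'll change the rule to require Csf3r and Cxcr2 without Epcam or Krt8, and I won't dismiss cells with both Ly6g and Epcam as doublets. If almost nothing meets the new definition, my entry will say that too few neutrophils were recovered to estimate receptor expression.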